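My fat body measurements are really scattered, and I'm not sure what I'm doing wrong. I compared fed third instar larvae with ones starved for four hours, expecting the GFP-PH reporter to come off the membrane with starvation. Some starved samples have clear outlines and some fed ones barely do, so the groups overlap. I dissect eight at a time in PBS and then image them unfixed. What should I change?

My best bet is that the signal is changing after dissection. PBS has no nutrients or insulin, so fed fat body can lose membrane signal while it waits, and with eight at a time, each sample waits a different length of time. To check, plot your existing measurements against dissection order, or image one fed sample immediately and every five minutes for half an hour.

I would switch to fixing each larva as you open it. Invert it and transfer it within a minute to 4% methanol-free formaldehyde in PBS for 20 minutes at room temperature. Wash three times without detergent, mount with a spacer and image that day, alternating fed and starved animals throughout. If fixation weakens the outlines, image live, one larva at a time, within five minutes.

The delay explains weak fed samples better than bright starved ones, so also check these:

- The larvae may differ in age. Late third instars stop feeding and lower their insulin signaling anyway. Collect eggs for four hours, rear 30 to 50 larvae per vial, and use them about 72 to 84 hours after laying at 25°C.
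- Feeding and starvation may be uneven. Give everyone fresh yeast paste with blue food dye, and choose larvae with full guts. Rinse the starvation group well and keep them on PBS-soaked paper, removing injured larvae, which get eaten.
- The measurement may add scatter. Lipid droplets squeeze cytoplasm against the cell edge, mimicking an outline. Take confocal sections at a consistent depth in the same region, and measure the ratio of membrane to droplet-free cytoplasm. Average about ten cells per larva, with ten larvae per group, scored blind.

Include some starved tissue incubated for 15 minutes in Schneider's medium with about 1 µM insulin, which should give strong outlines. If that works but your groups still overlap, try overnight starvation to establish your lowest signal, and compare the groups by phospho-Akt western blot. If phospho-Akt falls but the outlines persist, try lower reporter expression, such as one copy instead of two. A strongly expressed Grp1 PH reporter may bind other lipids when PIP3 is scarce, though this is unproven and may not apply in fat body.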